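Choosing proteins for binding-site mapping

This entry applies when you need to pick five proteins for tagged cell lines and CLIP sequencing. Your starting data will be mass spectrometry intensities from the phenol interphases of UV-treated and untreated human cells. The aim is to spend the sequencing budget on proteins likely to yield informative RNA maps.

1. Use UV enrichment only for shortlisting. Proteins can rise without carrying detectable RNA, and mapping those could waste months.
2. Precipitate the complexes with lithium chloride to reduce free protein, mixing slowly to retain RNA. Remove DNA and repeat.
3. Incubate equal portions with and without RNase for two hours at 37 °C, then blot beside input and unirradiated material. Removing attached RNA restores normal migration.
4. Fund candidates whose normal-mass band clearly intensifies with digestion, only after UV. Since gels miss some binders, defer the others until they pass an independent in-cell assay.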